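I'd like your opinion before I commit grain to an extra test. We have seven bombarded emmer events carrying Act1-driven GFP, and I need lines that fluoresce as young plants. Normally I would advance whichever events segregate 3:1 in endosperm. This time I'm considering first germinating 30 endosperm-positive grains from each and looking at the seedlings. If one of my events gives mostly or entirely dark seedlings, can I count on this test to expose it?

Advancing events on a 3:1 endosperm ratio assumes that the seedling matches the grain, and in bombarded emmer it sometimes doesn't. An occasional event has fluorescent endosperm and no fluorescent seedlings, so you could spend a generation multiplying a line you cannot use.

Yes, your test will expose such an event. It looks directly at the trait you need, and the chance of drawing 30 fluorescent seedlings from a mostly dark event is negligible. That holds even though the cause of the mismatch is unsettled. Rare failures can still slip through, because a perfect 30 only limits their rate to under about 10% with 95% confidence.

One workable route is to excise embryos 20–25 days after anthesis and germinate them in sterile culture, recording each grain's endosperm score. Include some embryos from dark grains, and wild type to show the background. Allow about a week, and discard no event before then.

Afterwards, set aside the mostly dark events. Where only a few seedlings are dark, transplant the fluorescent ones and continue selecting that way. Where all 30 fluoresce, return to endosperm sorting with occasional seedling checks.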